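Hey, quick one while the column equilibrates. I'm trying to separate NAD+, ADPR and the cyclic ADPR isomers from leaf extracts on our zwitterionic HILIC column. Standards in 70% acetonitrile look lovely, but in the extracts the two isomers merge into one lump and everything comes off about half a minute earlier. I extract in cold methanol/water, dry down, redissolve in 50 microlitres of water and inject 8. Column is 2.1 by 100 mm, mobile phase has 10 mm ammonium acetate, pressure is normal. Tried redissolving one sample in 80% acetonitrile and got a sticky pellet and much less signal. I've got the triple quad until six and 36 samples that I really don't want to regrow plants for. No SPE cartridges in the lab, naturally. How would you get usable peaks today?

The likeliest culprit is injecting 8 µL of water, the strong solvent in HILIC. At 80% acetonitrile, your nucleotides probably went into the pellet.

- Dissolve in water first, then slowly bring an aliquot to 50 to 60% acetonitrile, spin and inject 2 to 3 µL. Try one extract before committing the rest.
- If that loses too much signal, inject 1 to 2 µL of the aqueous extract.
- If the isomers still merge, inject standards in the same solvent and volume. Good standard peaks point to matrix overload, so dilute the extract another threefold.

Allow at least ten column volumes of re-equilibration, and confirm the isomers with a spiked extract. If nothing works by mid-afternoon, measure NAD+, ADPR and combined cyclic isomers, and freeze the remainder at −80 °C.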